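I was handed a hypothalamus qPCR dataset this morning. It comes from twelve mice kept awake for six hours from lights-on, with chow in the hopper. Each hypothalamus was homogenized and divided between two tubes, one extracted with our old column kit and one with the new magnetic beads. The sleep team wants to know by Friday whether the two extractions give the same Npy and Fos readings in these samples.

Do I need feeding controls? Mice kept awake like this can lose around 5% of their weight or eat extra. That varies by laboratory, so anyone attributing Npy changes to lost sleep should check intake and time-matched weight first.

But my comparison is between halves of one homogenate. Whatever a mouse ate or burned is identical in both tubes and cannot create a difference between kits. I need no additional animals.

I'll calculate paired differences in normalized Ct, plot them against the pair means, and report bias and limits of agreement.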